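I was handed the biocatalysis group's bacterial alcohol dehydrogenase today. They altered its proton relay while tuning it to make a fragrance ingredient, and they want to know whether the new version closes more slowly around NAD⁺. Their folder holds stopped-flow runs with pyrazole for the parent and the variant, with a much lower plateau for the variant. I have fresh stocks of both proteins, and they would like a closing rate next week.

These traces arise from a sequence in which NAD⁺ binds, the protein closes, and pyrazole captures the closed form, shedding a proton and forming an adduct. That final chemistry is first-order. If the altered relay has slowed it, I could add pyrazole forever and still be timing the wrong event. Refitting will not settle this, because a slow step on either side of pyrazole binding could describe the same curves.

What I need is capture by different chemistry. I will try trifluoroethanol, which skips the adduct, and caprate, which also skips proton loss, after confirming that both bind this enzyme. I will follow tryptophan quenching in both proteins while varying cofactor and each trap. If capture follows closure, the closure constants must be shared. A variant that lags only with pyrazole would implicate pyrazole's chemistry, while matching plateaus would vindicate the folder.

My closing and reopening estimates will come from globally fitting the quickest trap's curves. Even that trap might hold things back, and the precedent is a single mutant, so I will call them model-dependent and cross-check against steady-state dissociation constants.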